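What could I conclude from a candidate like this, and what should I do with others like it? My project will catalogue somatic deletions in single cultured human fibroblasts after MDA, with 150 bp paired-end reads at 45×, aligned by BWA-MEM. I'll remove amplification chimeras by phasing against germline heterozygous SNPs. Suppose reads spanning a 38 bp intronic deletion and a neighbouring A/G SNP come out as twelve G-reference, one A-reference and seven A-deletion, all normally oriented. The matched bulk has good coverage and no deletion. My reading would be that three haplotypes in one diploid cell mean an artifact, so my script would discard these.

Your third haplotype rests on one read. The other nineteen show just what a real heterozygous deletion would produce, with an intact G chromosome and a deleted A chromosome. Twelve against eight is unremarkable allelic balance after MDA, so the question is how much that lone A-reference read can bear.

It could be a true remnant of an intact A chromosome, with the deletion arising early in amplification. But an error copied from one original strand would typically affect half or fewer of the A reads. Seven of eight requires skewed amplification, which MDA can produce, though it is not the most natural fit. Normal orientation argues against the common inverted chimeras while leaving direct ones possible. The clean bulk argues against inheritance, but cannot separate a private mutation from an artifact.

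Meanwhile, a real deletion can readily yield one apparently intact read. A miscalled or miscopied SNP base turns G-reference into A-reference, as can template switching between homologues. Alignment matters too: when a read ends just beyond a 38 bp deletion junction, BWA-MEM may clip it or extend it along the reference instead of opening the gap, especially with microhomology. A simple counter can score that as reference, although this would not explain a read that truly contains the deleted sequence. All these opportunities grow with depth, so your rule would preferentially discard well-covered real deletions.

I would therefore keep this as a plausible somatic deletion on the A haplotype, short of proven, and replace the automatic veto. Have the script realign reads to both the intact and deleted sequences, counting only those that clearly distinguish them and have a good SNP base. Then run the same procedure on germline heterozygous deletions of similar size in these cells, which will show how often real deletions acquire contradictory reads. Retain candidates whose discordance is statistically compatible with that background, and reject those with a clear excess of intact reads on the deleted haplotype.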